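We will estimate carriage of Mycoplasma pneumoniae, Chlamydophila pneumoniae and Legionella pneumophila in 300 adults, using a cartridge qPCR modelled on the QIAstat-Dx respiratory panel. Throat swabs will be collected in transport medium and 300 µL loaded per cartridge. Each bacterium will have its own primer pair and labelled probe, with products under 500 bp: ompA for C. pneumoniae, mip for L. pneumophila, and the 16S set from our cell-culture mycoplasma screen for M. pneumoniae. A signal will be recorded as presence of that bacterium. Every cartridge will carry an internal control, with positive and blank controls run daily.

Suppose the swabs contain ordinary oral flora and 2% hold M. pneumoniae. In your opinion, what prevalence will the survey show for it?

A probe-based qPCR reports any DNA that its primers and probe match, so it identifies a species only if those sequences distinguish that species. Cell-culture mycoplasma screens are deliberately broad. They target conserved parts of the 16S gene to catch many contaminants in one reaction.

Would anything else in a throat swab match? Here it almost certainly would. Mycoplasma orale and M. salivarium are common residents of the adult mouth and throat, and both are among the contaminants that such screens are designed to detect. Their signals would be recorded as M. pneumoniae.

The survey will therefore show a prevalence far above 2%, plausibly tens of percent and possibly a majority. The exact figure depends on commensal carriage, swab yield and assay sensitivity. The roughly six true carriers among 300 adults would be indistinguishable from the many people carrying harmless relatives. The controls would not reveal this, because the internal and positive controls would amplify properly and the blanks would remain clean.

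Before sampling, replace the 16S set with a validated M. pneumoniae-specific assay, such as one targeting the P1 adhesin gene. Confirm that it detects M. pneumoniae in throat-swab material and stays negative with M. orale, M. salivarium and the closely related M. genitalium. Any results already obtained with the screening set should be labelled as Mycoplasma species detected, and the retained samples retested.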